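Abundant or firmly held signals often come through treatments that wreck their surroundings. That seems to be the thread in today's reading.

One example was basement membrane proteomics. The sheets are dissolved with collagenase, so I expected little collagen IV in the mass spectra. Instead it ranks near the top, probably because its tough terminal domains supply easily detected peptides.

The other was RNA pulldowns. I thought that Empigen detergent spared only direct or crosslinked contacts. But the exon junction complex encloses RNA so securely that even a subunit attached indirectly brings it down. Both times I underrated what was left.

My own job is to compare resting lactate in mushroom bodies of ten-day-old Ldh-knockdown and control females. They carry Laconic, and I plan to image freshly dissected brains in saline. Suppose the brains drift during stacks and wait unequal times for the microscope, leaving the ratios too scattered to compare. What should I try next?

My instinct is to build a better chamber, because I assume that fixation erases the answer. Yet fixative would be my collagenase or Empigen, and the sensor my leftover piece. Possibly it gets set in its existing conformation. By insisting on live tissue, I could miss a recoverable difference.

Laconic does retain relative resting differences in fixed adult mushroom bodies, though I don't know how much they shrink. I'll dissect in PBS, keep delays brief and equal, and give everything 40 minutes in ice-cold 4% paraformaldehyde. First I'll fix brains bathed in 40 mM lactate or PBS, using the expected ratio drop and the scatter to choose my sample size. Then I'll compare YFP/CFP lobe by lobe. Knockdown should raise it in γ but not α, suggesting that Ldh keeps up the γ neurons' resting lactate.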